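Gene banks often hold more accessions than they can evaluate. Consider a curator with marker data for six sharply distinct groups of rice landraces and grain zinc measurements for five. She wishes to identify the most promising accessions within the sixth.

The default is genomic BLUP with only an intercept fixed: y = μ + u + e, where Var(u) = Gσ² and G contains genomic relationships among all accessions. Candidates are ranked on predicted u. Fixed corrections for structure can disturb rankings within an unseen group. Group factors usually reduce accuracy, while principal components occasionally reduce it drastically. Random cross-validation obscures this by training on every group. Since published findings disagree, analysts should omit each measured group in turn, compare predictive correlations within it, and adopt corrections only when they consistently help.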